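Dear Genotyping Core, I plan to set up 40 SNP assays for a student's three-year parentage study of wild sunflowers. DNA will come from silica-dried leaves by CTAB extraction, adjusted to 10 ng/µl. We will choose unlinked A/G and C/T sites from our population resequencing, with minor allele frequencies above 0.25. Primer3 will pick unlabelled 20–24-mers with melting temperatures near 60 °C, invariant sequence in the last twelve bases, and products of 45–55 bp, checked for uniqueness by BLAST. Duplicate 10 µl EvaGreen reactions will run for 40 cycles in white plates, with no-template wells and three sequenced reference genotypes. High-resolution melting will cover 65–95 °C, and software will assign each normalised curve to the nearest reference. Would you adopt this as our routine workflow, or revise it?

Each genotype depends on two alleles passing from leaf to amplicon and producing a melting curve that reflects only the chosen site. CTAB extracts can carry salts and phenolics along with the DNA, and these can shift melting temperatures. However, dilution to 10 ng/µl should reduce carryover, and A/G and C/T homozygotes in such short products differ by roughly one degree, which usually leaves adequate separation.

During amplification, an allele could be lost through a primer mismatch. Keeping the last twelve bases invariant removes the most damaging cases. Are the other eight to twelve bases safe to ignore? They seem so, because extension starts at the 3′ end and the primer overwrites any variant beneath it. However, this assumes that both alleles are copied equally. In diverse wild sunflowers, some plants will have a 5′ mismatch on just one chromosome. Weaker annealing can delay that allele, and later cycles preserve its deficit. At 90:10, heteroduplexes fall from 50% to 18%, so the software could call a heterozygote homozygous and exclude a true parent.

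Not every mismatch will matter, but the risk is cheap to avoid. Revise the workflow to require that both primer sites are invariant along their whole length in your resequencing data, moving primers or replacing loci that fail.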